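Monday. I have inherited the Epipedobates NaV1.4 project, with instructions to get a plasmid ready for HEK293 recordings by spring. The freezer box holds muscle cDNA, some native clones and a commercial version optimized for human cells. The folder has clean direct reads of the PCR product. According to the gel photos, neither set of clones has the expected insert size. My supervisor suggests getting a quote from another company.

Another company's optimizer would also aim at expression, so I could easily buy a third gene that rearranges in E. coli. What I need is the same protein from maximally different DNA. I will give each residue the synonymous codon furthest from the native one, settling ties away from the failed commercial version. After clearing repeats, promoter-like motifs, extreme GC and rare-codon runs, I will verify the translation and have it synthesized without further optimization. This has worked for poison frog NaV1.4, but evidence is thin, so I will sequence again after regrowth.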